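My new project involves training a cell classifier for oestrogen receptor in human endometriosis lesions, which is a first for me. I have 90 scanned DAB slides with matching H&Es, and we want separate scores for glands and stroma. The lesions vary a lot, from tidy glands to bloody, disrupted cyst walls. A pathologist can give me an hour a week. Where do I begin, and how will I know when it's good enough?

Begin in QuPath with hand-outlined lesions, and use your first pathologist hour to agree what counts as gland, endometriotic stroma and unscorable tissue, with the H&Es alongside.

1. Set aside 20 slides for testing, split by patient and covering the full range of damage. Choose about 20 equally varied ones for training.
2. Detect nuclei using optical density sum, switching to StarDist if crowded ones merge.
3. Train a random trees classifier for epithelium, stroma and other, starting with a few hundred cells each. Favour shape and neighbourhood features over DAB, and include ER-negative glands so it doesn't learn that brown means epithelium.
4. Exclude blood and haemosiderin-laden macrophages, whose pigment mimics DAB. Perls staining helps in doubtful areas.
5. Apply fixed nuclear DAB thresholds, reporting percentage positive and H-score for each compartment.
6. Spend subsequent pathologist hours correcting errors, saving several for blind scoring of test regions.

Set your pass mark before testing. Reasonable targets are about 90% precision and recall per compartment and an intraclass correlation above 0.8 against the pathologist's scores, with no consistent bias. Check cyst walls separately, because tidy glands can hide their failures.

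If disrupted lesions still fail, outline their compartments manually or add CD10 and cytokeratin on adjacent sections. Record a compartment with under about 100 cells as insufficient, rather than zero.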